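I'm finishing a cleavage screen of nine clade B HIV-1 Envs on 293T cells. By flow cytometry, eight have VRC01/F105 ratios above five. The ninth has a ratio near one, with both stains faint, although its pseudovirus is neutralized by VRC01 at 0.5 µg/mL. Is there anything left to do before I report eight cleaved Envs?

That report could wrongly exclude a well-expressed, cleaved Env. Glycan shielding of the CD4 binding site can suppress both stains despite VRC01 neutralization. Restain with 2G12 and PGT121 to establish expression. After subtracting mock values, divide PGT151, F105, b6 and 39F individually by a marker that binds, and compare with cleaved and uncleaved controls normalized identically. If PGT151 is high and the other three are low, keep number nine and confirm by blotting surface Env. High non-neutralizing binding means uncleaved or open. If all four stay low despite expression, report it as unresolved.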